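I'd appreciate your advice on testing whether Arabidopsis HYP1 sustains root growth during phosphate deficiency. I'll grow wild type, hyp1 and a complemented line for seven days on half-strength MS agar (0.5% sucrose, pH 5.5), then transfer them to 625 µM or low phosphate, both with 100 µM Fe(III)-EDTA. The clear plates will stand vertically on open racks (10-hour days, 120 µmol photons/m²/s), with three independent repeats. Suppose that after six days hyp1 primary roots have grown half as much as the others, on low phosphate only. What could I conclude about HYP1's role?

The design ties the phenotype to both the gene and the treatment. Normal growth at 625 µM phosphate argues against a general root defect, and rescue in the complemented line argues against a background mutation.

The main question is the illumination of the roots. Light can photoreduce Fe(III)-EDTA, and the resulting Fe(II) can generate hydroxyl radicals. Since low-phosphate root arrest depends on iron redox chemistry, clear plates may well strengthen it. However, all three genotypes meet the same light and medium, so photochemistry alone cannot make only hyp1 grow half as much. Any difference in coping with it would still be due to HYP1. To make the result wholly a plate artefact, HYP1 would have to matter only for light-generated stress. That is possible but less likely, because phosphate-starved root tips also mobilize and cycle iron through their own malate release and ferroxidase activity. Light is more likely to alter the size of the effect than to create it.

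A related limit is that lowering phosphate makes the 100 µM iron more available. This is part of the normal low-phosphate root response, so it affects the proposed mechanism without undermining the genetic result.

The supported conclusion is that HYP1 is needed to sustain primary root elongation under low phosphate in these iron-replete conditions, and is dispensable for it when phosphate is sufficient. The result does not show whether HYP1 acts through iron handling, phosphate uptake or signalling. Shielded roots and an iron series would help extend the claim towards soil and mechanism.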